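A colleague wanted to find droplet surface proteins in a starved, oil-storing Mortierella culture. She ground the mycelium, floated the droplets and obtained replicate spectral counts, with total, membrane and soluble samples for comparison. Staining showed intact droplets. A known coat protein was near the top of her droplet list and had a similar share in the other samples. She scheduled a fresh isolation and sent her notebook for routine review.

The review advised keeping the preparation. Intact droplets and a plentiful marker support using it, because real coat proteins can show no enrichment, possibly through contamination and shedding during grinding. That marker's ratio justifies neither a repeat nor a selection threshold.

She should divide counts by protein length, normalize to each sample's sum and average across replicates. Reproducible proteins in the highest tenth, apart from obvious contaminants, deserve testing on abundance alone, even without starvation induction or hydrophobic anchors. Since this advice comes from sparse algal evidence, she should verify her fusions by lipid costaining.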